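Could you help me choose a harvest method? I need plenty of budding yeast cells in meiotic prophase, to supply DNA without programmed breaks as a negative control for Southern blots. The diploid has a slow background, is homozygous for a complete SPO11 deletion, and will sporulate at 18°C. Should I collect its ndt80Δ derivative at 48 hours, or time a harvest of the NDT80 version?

Holding a mutant for that long does raise a question, because a sluggish process can make up its deficit if it is allowed to keep running. Some severe spo11 hypomorphs go from hardly any synapsis to some in most nuclei during prolonged ndt80 arrest, probably by continuing to make breaks. Others barely respond, which is why such alleles are ranked in unarrested cells, staged by Red1.

Catching up, however, requires some activity to begin with. Your strain has no Spo11 at all, so extra hours cannot add Spo11 breaks.

Use the ndt80Δ derivative. It will retain the cells that enter prophase and spare you from chasing a passing peak. Harvest at 48 hours and prepare the DNA just as for your other lanes.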